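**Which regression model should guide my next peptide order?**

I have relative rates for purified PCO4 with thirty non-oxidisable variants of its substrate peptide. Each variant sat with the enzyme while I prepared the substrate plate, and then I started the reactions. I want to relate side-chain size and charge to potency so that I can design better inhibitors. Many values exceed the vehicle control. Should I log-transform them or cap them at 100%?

Neither will give you a potency scale. Time spent with an unreactive substrate mimic can make PCO4 several times faster, even when that mimic inhibits if added alongside substrate. Your values may combine both effects, so a model could steer you away from useful substitutions.

Remeasure before fitting. Premix each variant with substrate, then combine with enzyme and take the slope over that reaction's linear range. Run a second set in which variant and enzyme spend six minutes together at 25 °C first. Include vehicle and an unrelated peptide in both sets, and calculate R = variant rate / vehicle rate within each.

Fit your model to log R from simultaneous addition. Count a variant as inhibitory only if R is below one by more than control scatter, and confirm it with a dose-response, mixed the same way, before ordering its relatives. Keep the preincubation values in a separate column, where a rise suggests priming and a fall suggests slow inhibition. Avoid labelling variants near one as nonbinders, since residual enhancement can mask inhibition.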